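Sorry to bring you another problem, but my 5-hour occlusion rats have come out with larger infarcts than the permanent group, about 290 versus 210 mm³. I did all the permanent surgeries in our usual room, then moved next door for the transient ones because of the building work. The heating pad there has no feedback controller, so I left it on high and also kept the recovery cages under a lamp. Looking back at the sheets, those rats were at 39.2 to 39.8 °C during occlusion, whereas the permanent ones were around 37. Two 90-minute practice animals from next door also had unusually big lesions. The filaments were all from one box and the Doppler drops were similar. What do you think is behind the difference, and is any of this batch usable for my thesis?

Hyperthermia is by far the likeliest cause. An extra 2 to 3 °C during ischemia can enlarge infarcts this much, and your oversized 90-minute lesions point the same way. Late reperfusion could contribute, particularly through swelling, but this batch cannot separate that from temperature and room.

The permanent group remains usable on its own. The transient rats can go in your thesis as a hyperthermic cohort, with their temperatures reported, but not as evidence of reperfusion injury. Statistical adjustment won't rescue the comparison because the temperatures don't overlap.

For the next round, I would do the following.

1. Borrow a feedback controller and hold rectal temperature at 37 ± 0.5 °C, or adjust the pad by hand every five minutes.
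2. Remove the lamp and warm only half of each recovery cage. Keep checking temperatures, since long filament occlusions can cause fever through hypothalamic injury.
3. Run three or four 90-minute rats next door. Normal lesions would support heating as the cause. If they stay large, check anesthetic delivery and blood gases.
4. Repeat both groups in one room, randomized across days, with blinded, edema-corrected measurements at the same time after onset. If the gap persists at matched temperatures, reperfusion injury becomes plausible, since late reflow can push infarcts above the permanent volume. That varies between models and is uncertain for a 5-hour filament, so check whether swelling also rises and shams are undamaged.

Tell your supervisor and veterinarian about the overheating now, as it may need recording as a protocol deviation.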